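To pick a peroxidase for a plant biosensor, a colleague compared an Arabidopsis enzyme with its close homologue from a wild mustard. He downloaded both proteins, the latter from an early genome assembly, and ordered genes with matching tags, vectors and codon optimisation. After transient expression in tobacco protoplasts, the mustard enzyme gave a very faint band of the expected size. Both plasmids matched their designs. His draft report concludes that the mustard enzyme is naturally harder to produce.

The standard approach is to match the constructs, verify the inserts and attribute any remaining difference to species, but this never tests whether the downloaded proteins are right. A short error that preserves the frame passes all those checks and still gives a band of the expected size.

Rhesus lymphocryptovirus glycoprotein H illustrates the danger. Its RefSeq entry looks well conserved, yet a suspected assembly error around residue 614 costs it a cysteine and much of its expression without interrupting the reading frame. Evidence from a single gene cannot show that the mustard entry is wrong, so he should test it as follows.

1. He should find the submission behind each record, so that he does not mistake a duplicate for confirmation.
2. Most importantly, he should obtain an independent sequence, ideally from the same plant accession. If none exists, he should amplify and sequence the gene from the plant.
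3. He should align the original and independent translations with several related peroxidases and inspect each difference. A handful of wrong residues hardly moves percentage identity.
4. He should look closely at lost conserved cysteines, unexpected prolines and short mismatched runs beside gaps. The native DNA may reveal neighbouring insertions or deletions that leave the frame and then rejoin it.
5. If independent reads and conservation both support a different sequence, he should rebuild the construct, altering only that stretch.
6. He should express both mustard versions beside the Arabidopsis enzyme with the same vector and tag. He should then load equal total protein in serial dilutions and normalise unsaturated bands to a total protein stain.

Restored expression would show that the stretch caused the deficit, though it would not prove a mechanism such as a missing disulfide. If the sequences agree, or the repair changes nothing, he should examine transfection, solubility and real differences between the enzymes. The report's conclusion should wait until then.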